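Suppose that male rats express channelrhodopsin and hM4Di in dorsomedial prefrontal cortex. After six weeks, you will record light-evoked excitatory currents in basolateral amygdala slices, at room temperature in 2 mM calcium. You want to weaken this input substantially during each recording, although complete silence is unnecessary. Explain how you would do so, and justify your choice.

Model answer: The slices retain the projection's terminals without its cell bodies. This matters because a receptor's action on firing need not predict its action on release, which uses different machinery.

The danger arises when somatic behavior is the only basis for the prediction. For example, the normally excitatory hM3Dq can depress ventromedial prefrontal transmission to the amygdala by roughly a third. That effect is unexplained and varies between laboratories, so users of terminal hM3Dq must check its direction at their own synapse.

Here, however, the receptor is the Gi-coupled hM4Di, which does suppress transmission from dorsomedial terminals under these conditions. The standard method is appropriate.

I would evoke submaximal currents of about 100 pA at −70 mV in picrotoxin, record five stable minutes, and bath-apply 10 μM clozapine-N-oxide. Comparing the final five minutes with baseline, alongside the usual receptor-free controls, I would expect to lose about two-thirds of the current.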